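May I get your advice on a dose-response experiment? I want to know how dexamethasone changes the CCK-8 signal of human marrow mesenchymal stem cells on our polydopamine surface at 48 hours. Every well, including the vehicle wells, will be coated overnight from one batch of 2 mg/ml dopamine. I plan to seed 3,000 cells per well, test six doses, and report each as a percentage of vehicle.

Your design is sound. Trouble arises when heavy polydopamine is compared with uncoated plastic, because these cells attach more firmly but divide more slowly, and their signal goes from higher early to lower at 24–72 hours. That result differs between labs, so such comparisons need early and late checks of signal and cell number, with light coating or collagen preferred for growth.

Your wells all share one coating, so its effect is already in the vehicle control. Subtract coated cell-free blanks, divide by the corrected vehicle mean, and report the 48-hour percentages as planned.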